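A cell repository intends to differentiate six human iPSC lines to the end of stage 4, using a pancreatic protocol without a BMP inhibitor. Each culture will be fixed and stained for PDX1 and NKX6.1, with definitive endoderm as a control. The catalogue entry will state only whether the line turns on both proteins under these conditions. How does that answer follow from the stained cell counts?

Each cell gives two signals, and thresholds set on the negative control classify it as positive or negative for each. Hence the co-expressing fraction is double-positive cells divided by all cells scored.

Predicting beta cell yield would require a further term for endocrine conversion, which is very low in at least one protocol without BMP inhibition, where progenitors also express intestinal CDX2. The catalogue reports only expression, so that term never enters. Use the ordinary double stain, and list a line as positive when its double-positive fraction clearly exceeds background.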